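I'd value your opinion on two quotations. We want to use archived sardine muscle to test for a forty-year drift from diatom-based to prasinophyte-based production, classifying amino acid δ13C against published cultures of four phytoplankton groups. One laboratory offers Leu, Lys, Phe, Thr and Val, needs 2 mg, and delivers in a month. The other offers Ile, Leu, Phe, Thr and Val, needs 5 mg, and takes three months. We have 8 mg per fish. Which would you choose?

Both quotations are for a subset of the measurements on which the reference classes were shown to separate, and they are different subsets. Information is seldom shared equally among variables. Some largely repeat their neighbours, while another may carry the only clear difference between two classes, so counting variables tells you little about what you are buying.

Your whole time series is a movement between two classes. Should the chosen subset superimpose them, a real drift could be flattened into noisy labels, and you would report forty years of stability after using up irreplaceable tissue.

Choose the slower laboratory, because it measures isoleucine. With only Leu, Lys, Phe, Thr and Val, diatom and prasinophyte cultures overlap too much to assign consumers between them. With Ile present and Lys absent, all four groups still separate. Lysine does help, so ask whether they can add it.

This behaviour is documented for just one library, so rehearse both offers on your cultures before posting any fish. For each panel, subtract each sample's mean over those five acids, refit, and compare the cross-validated diatom and prasinophyte errors with the six-acid result. The panel containing Ile should keep the pair apart, and once it does, send the 5 mg portions.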